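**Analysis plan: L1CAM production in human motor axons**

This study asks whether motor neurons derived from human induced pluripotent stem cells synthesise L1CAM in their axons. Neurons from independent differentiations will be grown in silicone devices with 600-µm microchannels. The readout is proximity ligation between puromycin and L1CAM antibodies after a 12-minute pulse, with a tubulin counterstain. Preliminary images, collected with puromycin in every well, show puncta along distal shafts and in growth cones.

**Rationale.** The primary analysis will use only devices in which puromycin was restricted to axons. Exposing cell bodies alone can produce distal signal within a short pulse, and traversing our channels in 12 minutes takes just 0.83 µm/s, a fast transport speed. Because somatic output is large, even slight export could matter. The preliminary images will therefore be described as showing new protein of unresolved origin.

**Conditions.** Each differentiation will supply four sets of devices. Pulses will be identical, the treated compartment will hold less medium, and fixation will follow immediately.

1. Set A will receive axonal puromycin.
2. Set S will receive somatic puromycin.
3. Set B will receive an axonal translation inhibitor, then axonal puromycin.
4. The specificity set will receive axonal L1CAM or control siRNA for about 24 hours, then axonal puromycin.

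**Quality control.** Both compartments will be imaged. Axon-labelled devices must have virtually no somatic signal or they will be excluded as isolation failures. Set S must show clear somatic puncta.

**Quantification.** We will count axonal puncta per tubulin-positive area at matched distances from the channel exits. Densities will be averaged within each differentiation, which is the unit of replication.

**Interpretation.** Local synthesis will be considered supported if A exceeds B, and more strongly supported if A also exceeds S. Target siRNA should lower the density. Provided A is clearly above background, we will report (S − B)/(A − B) as an approximate measure of crossover. A large value will prompt a repeat with a shorter pulse. S will not be deducted from A, since A contains no labelled cell bodies.

**Limits.** Evidence for crossover is sparse, and it could reflect protein transport or spread of puromycin. We will rely on our own set S and assume no correction factor. Puncta will not be treated as exact translation sites, because tagged chains leave ribosomes.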